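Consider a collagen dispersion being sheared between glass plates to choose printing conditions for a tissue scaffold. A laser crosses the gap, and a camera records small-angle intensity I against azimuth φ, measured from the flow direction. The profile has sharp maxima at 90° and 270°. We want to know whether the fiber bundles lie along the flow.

The beam crosses both sample and apparatus, so approximately I(φ, α) = S(φ) + A(φ, α), where α is the lower-plate angle. The apparatus term A can peak exactly where aligned bundles would, even between crossed polarizers, so I alone cannot determine S.

Removing the collagen isolates A, but only at that α. Therefore, record empty-cell images at several rotations with unchanged optical settings. Subtracting just one leaves the error A(φ, α) − A(φ, α₀). Instead, wherever blanks still show streaks after cleaning, mark those sectors as missing in every image, and analyze orientation using the remaining azimuths.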